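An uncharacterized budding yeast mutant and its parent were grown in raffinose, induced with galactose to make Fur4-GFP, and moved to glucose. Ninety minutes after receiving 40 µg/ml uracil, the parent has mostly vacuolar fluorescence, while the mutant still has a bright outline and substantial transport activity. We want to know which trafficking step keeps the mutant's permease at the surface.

Let S be surface permease and E be endosomal permease, with rate constants k for internalization and r for recycling. Once promoter shutoff has ended new supply,

dS/dt = −kS + rE.

Either a smaller k or a larger rE slows clearance, so the uracil curve cannot identify the step.

Cycloheximide triggers Fur4 endocytosis but prevents detectable recycling. Setting rE ≈ 0, and taking uptake U as proportional to S, gives

ln(U/U₀) = −kt.

Therefore, treat both strains with 0.1 mg/ml cycloheximide while Fur4 is at the surface, follow uptake for up to two hours, and fit this line. A smaller mutant k indicates impaired internalization. Equal values, given the delay in uracil, indicate increased recycling, though they cannot exclude a slight entry defect.

The assumption rE ≈ 0 rests on narrow evidence. Check it by refeeding carbon-starved vps37Δ cells with glucose, with and without drug. Only untreated cells should recover, which is also why measuring recycling itself requires drug-free shutoff. Since k may differ between triggers, also check that surface ubiquitination is normal.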